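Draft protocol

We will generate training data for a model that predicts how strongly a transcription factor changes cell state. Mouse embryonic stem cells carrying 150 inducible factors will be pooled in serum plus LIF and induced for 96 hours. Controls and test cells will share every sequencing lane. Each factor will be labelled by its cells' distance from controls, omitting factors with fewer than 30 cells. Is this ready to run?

Comments

Batch effects are the obvious objection, but sharing lanes with controls answers it.

The weak point is that each label rests on whatever remains long after stimulation. When evidence drains away with time, a vigorous but brief response is recorded as little or none. Immunologists see this in monkey blood cells: if they block secretion late, the interferon from a short burst has already escaped, and staining misses it.

Here the escaping evidence is the responding cells, and the 30-cell cutoff turns their loss into missing labels. The model would be trained on a set stripped of many of its strongest examples.

The plan needs an earlier harvest. Potent factors reorganise transcription within 12–24 hours in this medium, and their cells then become rarer through reduced division and increased death. Three days is already long enough to lose strong hits.

1. Induce a few known strong and weak factors separately, and check markers, counts and death at 12, 24, 48 and 72 hours.
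2. Collect the main training set at about 24 hours, provided that the pilot shows a clear response.
3. Record cell counts with every label, and retest depleted factors individually.
4. Put any second harvest near 72 hours, and keep the early labels for factors that have vanished by then.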